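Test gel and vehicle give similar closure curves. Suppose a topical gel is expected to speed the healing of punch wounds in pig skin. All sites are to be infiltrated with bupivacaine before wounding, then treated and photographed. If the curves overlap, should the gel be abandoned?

Wound-site bupivacaine slows early closure in mouse skin and can mask real genotype differences. Masking of a gel's effect in pigs is unsettled, but omitting the drug is the first thing to try.

Repeat with sterile 0.9% saline under general anaesthesia, keeping veterinary pain relief uniform. As findings differ between laboratories, also randomise vehicle-only animals to bupivacaine or saline. Slower early closure with the drug makes the original overlap suspect. Take blinded daily areas, scale them to day 0, and judge the gel on area under the curve for days 0–5 without bupivacaine before abandoning it.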